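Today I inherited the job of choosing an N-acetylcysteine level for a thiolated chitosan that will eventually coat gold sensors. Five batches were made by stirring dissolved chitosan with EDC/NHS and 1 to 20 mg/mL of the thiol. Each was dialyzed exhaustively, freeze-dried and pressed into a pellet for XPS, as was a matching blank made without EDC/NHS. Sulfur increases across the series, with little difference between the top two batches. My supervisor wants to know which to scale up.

I will plot each batch's sulfur above its blank and pick the lowest feed that reaches the plateau. For that plot I want total sulfur multiplied by the S 2p area fraction near 164 eV, which counts thiol and disulfide while leaving out oxidized species.

Is there any reason to distrust the increase? There would be if the reaction had been run on a very thin film already lying on gold. Free thiol can then apparently lift the chitosan and occupy the metal, giving plenty of sulfur on a ruined coating. These batches were coupled in solution and measured as pellets. No gold was present, and dialysis removes the free reagent before the polymer ever meets a sensor. I can read the increase as higher loading, with no need to screen the series for film loss.

The blanks will account for any reagent that lingered without coupling. If repeat measurements cannot distinguish the top two batches, and the third is clearly lower, I will recommend the second-highest concentration for scale-up.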